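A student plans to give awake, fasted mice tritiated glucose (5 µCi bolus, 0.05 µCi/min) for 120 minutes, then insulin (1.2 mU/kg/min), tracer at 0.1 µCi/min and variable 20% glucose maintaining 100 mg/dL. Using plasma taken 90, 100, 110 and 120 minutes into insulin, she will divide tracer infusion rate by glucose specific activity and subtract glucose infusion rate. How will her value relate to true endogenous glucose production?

At steady state, tracer infusion rate divided by plasma glucose specific activity gives total glucose appearance. Subtracting infused glucose should therefore leave endogenous production during insulin.

This could fail if specific activity were still changing. She doubles the tracer rate and adds unlabelled glucose, both of which disturb it. If it were still falling during sampling, she would underestimate appearance and could even calculate negative production.

Mice turn over glucose quickly, however. A pool of roughly 200–250 mg/kg and a flux of roughly 20–30 mg/kg/min give a turnover time of about ten minutes. Her first sample comes around nine turnover times after the switch, so that disturbance will have faded. With glucose clamped and its infusion rate settled, the remaining error is small, and her four samples will show the plateau. Routine drying of the deproteinised plasma removes tritiated water before counting.

Her value should therefore closely approximate true endogenous production, mainly hepatic with some renal contribution, as suppressed by this dose of insulin.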